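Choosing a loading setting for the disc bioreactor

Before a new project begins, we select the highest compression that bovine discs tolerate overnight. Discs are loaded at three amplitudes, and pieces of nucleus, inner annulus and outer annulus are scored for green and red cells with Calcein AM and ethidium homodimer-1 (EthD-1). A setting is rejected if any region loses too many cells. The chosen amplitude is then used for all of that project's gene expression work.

1. Include a freshly dissected disc, sampling every region. Directly stained outer annulus can appear almost entirely dead when healthy, probably because Calcein AM penetrates poorly while EthD-1 still works. You could wrongly reject every amplitude.
2. Prepare killed tissue beforehand with two liquid nitrogen freezes and 37°C thaws, then 24 hours in 56°C PBS. This checks the red signal but cannot reveal missed live cells.
3. Give all 3–5 mm pieces 1 hour at 37°C in Collagenase P (1 mg/mL, serum-free high-glucose DMEM). Cutting alone does not ensure dye access.
4. Apply 6.3 µM Calcein AM and 0.8 µM EthD-1 in serum-free DMEM for another hour at 37°C, protected from light. Wash twice and take confocal images immediately. Set exposure on both controls, because live tissue alone encourages underexposing red.
5. Calculate 100 × green/(green + red) from three or more fields per piece, avoiding edges, where the blade kills cells.
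6. Select an amplitude only if all fresh regions exceed about 85% and killed tissue is near zero. Low fresh annulus readings mean staining needs troubleshooting before any load is judged.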